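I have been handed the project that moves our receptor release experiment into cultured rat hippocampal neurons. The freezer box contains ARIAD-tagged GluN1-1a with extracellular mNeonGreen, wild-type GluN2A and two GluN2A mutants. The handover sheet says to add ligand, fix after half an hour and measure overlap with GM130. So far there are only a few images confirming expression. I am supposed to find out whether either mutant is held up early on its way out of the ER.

That sheet assumes that exported receptors pile up in the Golgi. In HEK293 cells, GluN1/GluN2A can be on the surface by 60 minutes while GM130 overlap never budges. If neurons behave similarly, I could not tell normal export from retention. The evidence is thin, varies between labs and may not carry over to neurons, so I need to pilot both readouts.

I will follow wild-type surface staining at 0, 30, 60 and 120 minutes. On sister coverslips, I will calculate mean green intensity inside the GM130 mask over the mean outside. GluN1/GluN3A at 0 and 30 minutes is my best positive control, since it enriches there in HEK293 cells. If my wild type enriches too, Golgi scoring is usable. If it stays flat yet surfaces, I will proceed as follows.

1. I will cotransfect tagged GluN1-1a and untagged GluN2A at 1:2. The tag stays on GluN1 because tagged GluN2A can escape without ligand.
2. About 24 hours later, I will give 1 µM ligand for 60 minutes, unless the pilot calls for different timing. Every construct gets untreated coverslips.
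3. I will fix for seven minutes with 4% paraformaldehyde, skip permeabilization, stain with anti-mNeonGreen and a far-red secondary, and refix.
4. For each whole neuron, I will divide background-subtracted surface signal by native mNeonGreen and scale to released wild type. I want at least 50 cells per condition across independent transfections.
5. I will analyze log values with variant and ligand as factors.

Untreated neurons should have essentially no surface label. I will also release tagged GluN1 alone, although endogenous partners may carry it out, so that control is only a dependable blank in HEK293 cells.

If a mutant comes out low, I will see whether its steady-state surface level agrees. Faster removal could also lower the signal, so I will check antibody uptake before blaming early trafficking.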